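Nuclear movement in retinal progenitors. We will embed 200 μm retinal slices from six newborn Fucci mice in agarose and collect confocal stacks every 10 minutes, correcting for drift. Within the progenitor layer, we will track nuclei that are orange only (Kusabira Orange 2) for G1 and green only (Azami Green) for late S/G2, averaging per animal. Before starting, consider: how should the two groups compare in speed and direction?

I start from interkinetic nuclear migration: G2 nuclei move rapidly to the apical surface to divide, and G1 nuclei return basally more slowly. Green should capture the apical runs, although it also marks S phase nuclei that move little, which will lower the green average.

I am less sure that orange means G1. The orange reporter is degraded on entry into S phase, so a cell that leaves the cycle keeps it and tends to grow brighter. Would restricting tracking to the progenitor layer exclude those cells? It would remove ganglion cells and settled amacrine cells, but the newborn neuroblastic layer also holds many postmitotic rod precursors, cones and migrating interneurons.

A few percent contamination would hardly matter. However, neurons have been accumulating for days, while G1 lasts hours and its earliest part is dim or colourless. My rough expectation is that postmitotic cells could make up half or more of the readily tracked orange nuclei. Many will jostle in place, and others will migrate in either direction. Averaging per animal cannot remove that bias.

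I therefore expect green nuclei to be faster overall, with clear apical runs, and orange nuclei to be slow and mixed in direction, with a weaker basal trend than true G1 nuclei. I would not report the orange average as G1 movement. I would follow daughters from observed mitoses and confirm continued cycling by their turning green, or by registered Ki67 staining afterwards, since newborn neurons also leave those divisions.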